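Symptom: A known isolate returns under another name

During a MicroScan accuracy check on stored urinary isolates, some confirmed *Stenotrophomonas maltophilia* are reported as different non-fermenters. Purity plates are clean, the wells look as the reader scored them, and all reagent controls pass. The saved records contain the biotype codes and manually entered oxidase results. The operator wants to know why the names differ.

These codes arise by combining well reactions with a separate oxidase reading. Some products read *S. maltophilia* positive despite passing routine controls, and that alone can change its name.

Before repeating panels, verify your product and another brand on standard controls and several independent, confirmed *S. maltophilia*, ideally ten or more. Favour the one giving negatives for this species while detecting positive controls. Retest suspect positives with the second brand, enter the better-verified reading, and recalculate using the existing wells. Accept positives shared by both. Track disagreements locally, as the evidence remains slight.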